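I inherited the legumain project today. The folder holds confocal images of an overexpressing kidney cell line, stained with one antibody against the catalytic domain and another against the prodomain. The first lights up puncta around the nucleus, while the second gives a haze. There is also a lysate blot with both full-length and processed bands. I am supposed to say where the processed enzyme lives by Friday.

Ordinarily I would label puncta lacking prodomain signal as processed, but precursor with a buried epitope would look identical. The blot cannot settle this, because denaturation uncovers what fixed cells may conceal. I need cells with precursor and no detectable processed band on a reducing blot, so I will check the parental line. Then I will stain and image both lines identically with both antibodies. If those control cells show the same puncta, I will leave the form unassigned. If they do not, I will seek confirmation by blotting isolated vesicles.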